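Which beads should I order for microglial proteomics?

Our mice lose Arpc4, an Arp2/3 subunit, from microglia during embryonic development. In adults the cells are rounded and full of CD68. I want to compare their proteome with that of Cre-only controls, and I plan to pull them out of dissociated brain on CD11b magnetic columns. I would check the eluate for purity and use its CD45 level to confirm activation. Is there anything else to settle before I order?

Best answer: Most people would start with CD11b beads, expecting reactive cells to bind especially well. After developmental Arp2/3 loss, however, microglia can split into CD11b-high and markedly CD11b-low populations while staying CD45-low. Your column could lose the most altered cells and still deliver a pure eluate.

Run a pilot first. Stain the input, eluate and flow-through from both genotypes. Gate live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and view the whole CD11b range against a fluorescence-minus-one control. If the CD45-low band contains two populations, calculate low/(low + high) for each fraction. A smaller value in the eluate than in the input means that the column is biasing your sample. In that case, use a cell sorter and collect both populations.

Drop CD45 as your activation check, because CD68 can rise without it. The split is known from only one model, so also look for CD11b loss in your own sections. Score it among IBA1-positive cells, after validating IBA1 against nuclear PU.1 in both genotypes.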